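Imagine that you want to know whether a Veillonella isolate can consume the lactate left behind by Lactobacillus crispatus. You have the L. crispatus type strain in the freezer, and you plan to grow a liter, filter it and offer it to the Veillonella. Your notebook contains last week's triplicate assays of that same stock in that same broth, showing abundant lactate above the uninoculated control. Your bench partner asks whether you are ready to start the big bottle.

Yes, you are. When would I tell you to wait? I would stop you if your only reason for trusting the donor were the words "type strain." Those words fix a name, and they promise nothing about enzymes. Think of Gardnerella vaginalis. Its type strain, ATCC 14018, has an early stop codon in the gene for pyruvate formate-lyase, and you cannot detect any formate coming out of it. Yet UPII 315-A and other Gardnerella secrete formate, and another vaginal anaerobe will eat it. Pick the wrong donor and you miss that exchange entirely. So we ask first whether the pathway runs in the exact strain we hold.

Now look at your notebook. You have measured the product you care about, from your own stock, in your own broth. The question is settled.

Grow the liter, adjust the pH to suit the recipient, and filter-sterilize it. Inoculate some portions with Veillonella and mock-inoculate the others. Incubate them together anaerobically, then compare lactate and pH. A fall in lactate relative to the mock portions tells you it was consumed.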